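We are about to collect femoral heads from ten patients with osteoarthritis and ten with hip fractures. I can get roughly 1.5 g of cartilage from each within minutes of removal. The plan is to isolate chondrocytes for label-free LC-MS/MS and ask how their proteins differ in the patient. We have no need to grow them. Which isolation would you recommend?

Take cold 0.1% paraformaldehyde to the operating suite and fix the fresh fragments for 2 hours at 4°C before isolating anything. Living chondrocytes raise MMP3 and NOS2 during digestion, which could mimic or conceal disease differences. Speed and translation inhibitors leave signaling and protein breakdown running. Keep the fixative dilute, because 4% may reduce recovery.

After a PBS wash, give the fragments 1 hour in 0.1% pronase and a night of agitation in 0.1% type I collagenase, both at 37°C in high-glucose DMEM with 10% serum and antimicrobials. Collect the cells through a 100 µm strainer, pellet them, and wash thoroughly. Lysis in 5% SDS, S-Trap trypsin digestion and data-independent acquisition should still quantify around 7,000 proteins.

Begin with a few divided specimens, fixing the halves on either side of digestion. Those fixed beforehand should have far less HMOX1 and more BNIP3. If not, reduce the delay and fragment size. The result only approximates the joint, as agreement with an undigested proteome is untested and surface proteins may be cleaved.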